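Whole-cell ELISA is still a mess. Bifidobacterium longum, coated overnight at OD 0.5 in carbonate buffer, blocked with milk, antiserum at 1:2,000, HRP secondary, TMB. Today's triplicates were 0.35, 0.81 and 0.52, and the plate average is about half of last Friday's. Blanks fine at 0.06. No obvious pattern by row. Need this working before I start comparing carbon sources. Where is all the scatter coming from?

My best bet is that cells are coming off during washes. Whole bacteria often stick poorly in carbonate buffer, which would explain both the scatter and the drop between days.

Wash the cells twice in PBS, resuspend to OD 0.5, and dry 50 µL per well onto a high-binding plate overnight at 37°C. Fix with 4% formaldehyde for 15 minutes, rinse and block. Wash gently, pipetting against the wall.

Next is clumping, since bifidobacteria aggregate and settle quickly. Pipette thoroughly, check under the microscope, and remix before each row. Culture variation could also explain the lower average, so standardise harvest phase and use fresh antibody dilutions.

To separate these, coat one suspension by both methods on separate plates, with eight ELISA wells each. Take spare wells through the same washes, then stain with 0.1% crystal violet. Bare patches indicate cell loss, while lumps indicate aggregation. Even coating with scattered ELISA readings points to pipetting or TMB timing. Aim for a CV below 15%.

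If coating stays unreliable, stain in suspension in a blocked V-bottom plate, washing by centrifugation. For the carbon source comparison, include aliquots of one fixed reference batch on every plate and keep the crystal violet check, because sugars can change adhesion as well as antigen levels.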